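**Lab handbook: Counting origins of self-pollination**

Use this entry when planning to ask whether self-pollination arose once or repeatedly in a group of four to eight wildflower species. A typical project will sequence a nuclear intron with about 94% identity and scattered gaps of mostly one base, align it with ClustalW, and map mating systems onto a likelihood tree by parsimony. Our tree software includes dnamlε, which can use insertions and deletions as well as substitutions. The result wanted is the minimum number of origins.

1. **Identify what the count depends on.** Parsimony mapping uses the branching order and ignores branch lengths. One misplaced species can turn a single origin into two, so choose the tree method for its recovery of branching order.

2. **Start with gaps as missing data.** Counting them looks like free information, but on small simulated trees at this identity, ClustalW's errors remove all of dnamlε's advantage in branching order. The aligner may be forcing unrelated bases into the same columns, or its gaps may be reflecting its guide tree.

3. **If you want to count gaps, simulate your case first.** How closely a real intron follows that pattern is uncertain. Generate about 400 families on known trees, matching your sequence length, divergence, gap lengths and likely tree shape. Include any fast lineages, since two long non-sister branches can put the indel model well behind at greater divergence.

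4. **Discard the simulated gaps and realign.** Use exactly the settings intended for the plants. Never skip this step, because true alignments credit the indel model with information that your pipeline cannot be assumed to deliver.

5. **Run both methods on every realignment.** Record +1 when only dnamlε recovers the true branching order, −1 when only the missing-data analysis does, and 0 otherwise. Calculate the mean and its standard error, which is the standard deviation divided by √n for n families. This separates a real lead from luck.

6. **Leave branch-length scores out of the choice.** With short indels, dnamlε keeps an advantage on a score that includes relative branch lengths, but that does not show that it will improve your count.

7. **Build the tree and map the trait.** Use dnamlε if the mean in step 5 is more than two standard errors above zero. In all other cases, count origins on the tree built with gaps as missing.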